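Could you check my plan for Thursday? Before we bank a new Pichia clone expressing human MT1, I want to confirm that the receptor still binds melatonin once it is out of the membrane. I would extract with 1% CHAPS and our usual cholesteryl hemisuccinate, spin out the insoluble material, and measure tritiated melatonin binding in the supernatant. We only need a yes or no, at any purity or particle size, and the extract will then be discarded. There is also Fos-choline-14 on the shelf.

A hasty verdict that these extracts contain active monomers would be wrong, since CHAPS gives mainly MT1 oligomers. That matters when an experiment needs monomers, and it is then that you would use Fos-choline-14 with just 0.1% CHAPS. You are asking only whether solubilized receptor binds, at any particle size, and the oligomers do bind.

Extract with your 1% CHAPS and about 0.1% cholesteryl hemisuccinate, then clarify. Measure binding with and without excess unlabeled melatonin, and subtract to obtain specific binding. Go ahead on Thursday with CHAPS as the only detergent.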